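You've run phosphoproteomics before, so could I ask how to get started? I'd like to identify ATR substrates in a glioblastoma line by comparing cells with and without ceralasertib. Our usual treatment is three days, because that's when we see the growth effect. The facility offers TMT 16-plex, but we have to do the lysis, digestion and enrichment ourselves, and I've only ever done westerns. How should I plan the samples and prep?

Treat for about an hour, since three days would mostly reveal secondary cell cycle changes. I'd run four replicates each of vehicle, 1 µM ceralasertib, 2 mM hydroxyurea (to activate ATR) and both, adding inhibitor 30 minutes earlier. First confirm by western that CHK1 Ser345 phosphorylation drops.

- Lyse quickly in fresh 8 M urea with phosphatase inhibitors, without heating, aiming for 300 µg per sample.
- Reduce, alkylate, dilute below 2 M urea, digest overnight with trypsin (1:50) and desalt.
- Label in HEPES, avoiding Tris, and check labelling before pooling.
- Desalt, save 5% for total protein measurements, and enrich with an Fe-NTA kit.

Rehearse on spare lysate and agree labelling and fractionation with the facility. Your best candidates are SQ/TQ sites induced by hydroxyurea and suppressed by ceralasertib.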